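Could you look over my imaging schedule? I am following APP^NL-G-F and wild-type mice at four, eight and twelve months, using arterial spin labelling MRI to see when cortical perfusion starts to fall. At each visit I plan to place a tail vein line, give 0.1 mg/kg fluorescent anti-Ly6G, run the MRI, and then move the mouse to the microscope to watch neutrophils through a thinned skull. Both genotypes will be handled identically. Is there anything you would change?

Move the antibody injection to after the MRI at every visit, and calculate the deficit from those scans. Even a dose too small to deplete neutrophils can lift perfusion in amyloid mice, probably by making the cells less sticky. Your wild-types have hardly any stalls to clear, so identical handling could still shrink the difference and make onset look later. Support for this is sparse and other groups report mixed results, so check it in a pilot. Scan both genotypes before and after antibody or vehicle, and compare the responses.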